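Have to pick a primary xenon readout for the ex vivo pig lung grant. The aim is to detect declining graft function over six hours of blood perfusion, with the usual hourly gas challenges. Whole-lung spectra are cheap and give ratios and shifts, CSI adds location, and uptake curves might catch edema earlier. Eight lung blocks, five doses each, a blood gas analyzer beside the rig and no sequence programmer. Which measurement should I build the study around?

I would build it around whole-lung spectra, with change in RBC-to-membrane ratio from each lung's baseline as the primary endpoint. It should fall with edema or loss of perfused capillaries, needs no programming, and gives eight lungs their best chance of showing a trend.

Use two doses after stabilization to establish baseline and repeatability, then one each at two, four and six hours. Dose at the same point in the gas challenge, since oxygen itself can raise the ratio, with inflation pressure, flow, left atrial pressure and temperature fixed. Measure hemoglobin every time, since dilution or hemolysis can mimic graft decline.

Compare the trend with oxygenation, compliance, vascular resistance and final wet-to-dry ratio. Make RBC shift a secondary endpoint, since it comes free. In pigs it falls as oxygenation rises, opposite to human blood, and appears to keep falling after hemoglobin is saturated. That may not carry over to a failing graft, so test it against your analyzer using outflow oxygen pressure rather than saturation.

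CSI is the better choice if you expect focal injury and already have a working sequence. Uptake curves win if early septal thickening becomes the main aim and a collaborator can supply the protocol. Otherwise, leave both as future work.

Before submitting, try to get one pilot spectrum with your actual perfusate to confirm that the RBC peak is measurable at your hematocrit. If it is too weak, raise the hematocrit or fall back on membrane-to-gas ratio at fixed inflation.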